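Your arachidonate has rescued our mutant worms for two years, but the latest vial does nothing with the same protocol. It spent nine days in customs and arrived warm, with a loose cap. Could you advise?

The arachidonate has most likely oxidised after nine warm days exposed to air. I'd replace it, since neither antioxidants nor a higher dose will fix it, and the breakdown products can be toxic.

1. Get a sealed ampoule, ideally from a local supplier to avoid customs, in the same form as before (free acid or sodium salt).
2. Store single-use aliquots under argon or nitrogen at -80°C, in glass with PTFE-lined caps.
3. Add it to agar cooled to about 55°C, keep the plates dark and use them within a few days.
4. Compare fresh stock, the suspect vial and vehicle at your usual dose. Rescue with only the fresh stock settles it.

If both fail, check uptake by gas chromatography and thaw a fresh copy of the mutant.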